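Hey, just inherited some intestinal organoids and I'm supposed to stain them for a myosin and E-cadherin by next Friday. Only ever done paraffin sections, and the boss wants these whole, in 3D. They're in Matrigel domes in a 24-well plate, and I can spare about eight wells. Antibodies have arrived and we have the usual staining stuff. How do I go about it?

Stain them in suspension, starting by Monday. Dissolve the domes in cold Cell Recovery Solution (or cold PBS) for 30 to 60 minutes on ice. Use cut tips, coat plastics with BSA to prevent sticking, and let organoids settle between steps.

Fix in 4% formaldehyde for 30 minutes, permeabilize in 0.5% Triton for 30, and block for an hour in 5% serum with 0.1% Triton. Incubate overnight at 4°C with primaries (try 1:100), then overnight with secondaries (1:500) and DAPI, giving three hour-long washes after each.

Mount in fructose-glycerol with a spacer and take confocal stacks, ideally on Thursday.

Use four wells, including a no-primary control, and keep four in reserve. If the myosin datasheet recommends methanol, try that fixation on a portion in parallel.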